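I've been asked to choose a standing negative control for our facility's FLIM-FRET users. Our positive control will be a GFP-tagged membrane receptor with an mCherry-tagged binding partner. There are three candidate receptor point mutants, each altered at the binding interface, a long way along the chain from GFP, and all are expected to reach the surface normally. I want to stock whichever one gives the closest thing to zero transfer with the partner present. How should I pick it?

Ordinarily I'd choose the mutant whose lifetime with acceptor comes nearest to wild-type donor alone, but that could select one that still binds. A mutant receptor fusion can traffic normally and yet have an unquenched lifetime a few tenths of a nanosecond above wild type. The mutation may be responsible. If one of my candidates started at 2.7 ns and were quenched to 2.4 ns, it would look perfect against a 2.4 ns reference despite 11% FRET.

I can't tell from their sequences whether any of these three has such an offset. So I'll express each candidate with and without the partner in the same session, and measure about ten donor-only cells apiece at the membrane, with the settings unchanged. Using amplitude-weighted lifetimes, I'll work out E = 1 − τDA/τD, with τDA from the partnered sample and τD from that same candidate alone. An unusual baseline will also get an emission scan, for the sake of users doing intensity FRET.

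I'll stock the candidate closest to zero against its own baseline, and issue it with instructions to run that donor alone as well.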